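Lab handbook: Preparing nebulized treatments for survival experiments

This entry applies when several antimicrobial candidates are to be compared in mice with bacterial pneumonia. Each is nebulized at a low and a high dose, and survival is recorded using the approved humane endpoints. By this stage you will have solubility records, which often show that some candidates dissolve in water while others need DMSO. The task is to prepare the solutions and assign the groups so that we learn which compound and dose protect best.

1. Dissolve every water-soluble candidate in sterile water alone, at all doses. Putting everything in 10% DMSO cancels the solvent only if it affects every group equally. With soluble silver compounds, it appears able to remove most or all of the high-dose benefit and reverse the dose response.

2. Dissolve the remaining candidates in DMSO, then dilute with water to the lowest shared percentage that holds their highest doses in solution. This limits exposure while keeping them in one vehicle.

3. Run an infected, drug-free sham for each vehicle alongside the treated groups, so that each treatment has its own baseline. Add about 1 mM phosphate buffer if a blank needs ions to nebulize.

4. Add bridging arms, in which the soluble candidates are also given in the DMSO vehicle at both doses. A sham contains no drug, so it cannot show whether the solvent changes a drug's effect. Bridge every soluble candidate if you can. When mice are scarce, keep the high dose, because a low-dose bridge can miss the loss.

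5. Calculate benefit as treated survival minus matching sham survival. At each dose, subtract benefit in water from benefit in DMSO. Report this interaction with a confidence interval to show how large a loss remains plausible.

6. Compare the shams, then test a dose-by-vehicle term in a survival model. Neither similar shams nor a nonsignificant result in small groups clears the solvent.

7. If the bridges differ by vehicle, rank compounds only within a vehicle, since other comparisons are between formulations. Before dropping a candidate whose survival falls with dose in DMSO, check airway cell cytotoxicity and consider a DMSO-free preparation.

The evidence for this interaction is narrow and its mechanism is unproven, so check each drug class, route and DMSO concentration separately. One vehicle is acceptable once you have excluded a meaningful interaction.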